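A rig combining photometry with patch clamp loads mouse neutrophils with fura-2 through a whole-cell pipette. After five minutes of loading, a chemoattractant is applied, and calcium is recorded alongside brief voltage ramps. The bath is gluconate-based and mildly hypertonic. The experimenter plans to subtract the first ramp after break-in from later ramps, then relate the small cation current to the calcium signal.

Subtraction yields ΔI = ΔI(cation) + ΔI(anion), assuming other currents stay constant. The last term vanishes if anion conductance never changes or nothing permeates. Neither holds: loading dialyzes the cell, opening "swelling-activated" channels without swelling, and gluconate retains roughly a sixth of chloride's permeability.

The conductance must therefore be blocked or left dormant. Apply 100 µM NPPB throughout, after verifying that it spares both responses, or use amphotericin perforated patch with membrane-permeant dye. The residual's size is uncertain, so measure it in unstimulated cells over the same interval.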